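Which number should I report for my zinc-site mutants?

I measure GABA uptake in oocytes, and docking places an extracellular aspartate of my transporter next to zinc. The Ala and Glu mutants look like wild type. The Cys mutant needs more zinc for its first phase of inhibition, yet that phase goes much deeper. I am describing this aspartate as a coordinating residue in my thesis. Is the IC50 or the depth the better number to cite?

Report both, but neither shows that the aspartate coordinates zinc.

Titrate from submicromolar to millimolar zinc and compare a single-component fit with

v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

Here v/v0 is uptake relative to zinc-free uptake, K1 and K2 are the IC50s of the first and second phases, and f is the depth of the first. Include a mutant missing an essential ligand to identify the background phase.

The bigger issue is your Ala result. You deleted the carboxylate and zinc worked just as well. Cys can't overrule that, because a new thiol may create its own contact, changing K1 and f even where the native residue never touches zinc. A modest Lys effect wouldn't help either, since charge acts over a distance.

Write that the side chain is dispensable for inhibition and the docked contact is in doubt. It could still be a ligand the site can spare, and reports from different groups are mixed, so check. Revisit the docking, mutate the other plausible residues, and look for a zinc-bound structure before assigning it.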